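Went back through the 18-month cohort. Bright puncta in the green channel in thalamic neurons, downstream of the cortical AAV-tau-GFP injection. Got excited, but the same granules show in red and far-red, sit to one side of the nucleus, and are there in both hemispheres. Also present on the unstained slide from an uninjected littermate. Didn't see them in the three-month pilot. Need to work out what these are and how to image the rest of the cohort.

This is lipofuscin. Broad fluorescence, perinuclear granules and age dependence all fit, and the unstained, uninjected littermate settles it. Real tau-GFP could still be underneath, so for the rest of the cohort I'll do the following.

1. Stain with anti-GFP and a far-red secondary, where lipofuscin is usually dimmer, so I'm not relying on native GFP.
2. Quench after staining with 1x TrueBlack in 70% ethanol for 30 seconds, rinse in PBS and use an aqueous mountant, with no detergent after quenching. Sudan Black B (0.1% in 70% ethanol, 10 to 20 minutes) is cheaper but adds far-red background.
3. Try this first on spare littermate and injection-site sections, to check that the granules go and real signal survives.
4. Leave the red channel empty and exclude puncta that also appear there. I'll set thresholds on age-matched uninjected tissue and keep acquisition settings fixed.

If quenching isn't enough, I can unmix spectrally using the unstained slide as the reference, or switch to anti-GFP with DAB.

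Any surviving signal needs to be inside NeuN-positive cell bodies on z-stacks, since corticothalamic terminals will also look punctate. Thalamic neurons project back to cortex too, so I'll check for retrograde transduction with in situ hybridisation for vector RNA before calling it spread.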